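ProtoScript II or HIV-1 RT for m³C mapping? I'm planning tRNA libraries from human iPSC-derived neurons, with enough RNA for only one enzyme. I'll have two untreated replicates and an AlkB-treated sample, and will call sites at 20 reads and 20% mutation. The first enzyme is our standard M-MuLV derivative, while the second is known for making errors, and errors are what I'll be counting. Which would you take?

Best answer. You are using "errors" for two different things: occasional slips on normal template, and a wrong insertion at one modified base followed by continued synthesis. When a general trait is used to forecast such a specific event, the forecast can fail, since nothing requires the two to go together.

Your mismatch calls depend on the second kind. If you choose HIV-1 RT for the first kind, you risk more cDNAs ending at the site and slightly fewer mutations among those that cross it. Scarce or partly modified tRNAs could then miss your thresholds and be listed as unmodified.

Take ProtoScript II. People expect an M-MuLV enzyme to stall at m³C, but it gets through more readily than HIV-1 RT and leaves slightly more mismatches. Buying RT-1306 for its m¹A performance is unlikely to help, as it also mutates a little less at m³C. You couldn't have deduced this, and the mechanism isn't known. The ranking rests on one sequence context and might change if the HIV enzymes had more magnesium, but ProtoScript II does find nearly all the well-established human tRNA sites.

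Set it up in the supplied buffer with 1 mM dNTPs and 10 mM DTT. Give it an hour at 42 °C and then 16 hours at 35 °C. Keep your starting cutoffs, and also require that AlkB remove at least half of the mutation signal.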